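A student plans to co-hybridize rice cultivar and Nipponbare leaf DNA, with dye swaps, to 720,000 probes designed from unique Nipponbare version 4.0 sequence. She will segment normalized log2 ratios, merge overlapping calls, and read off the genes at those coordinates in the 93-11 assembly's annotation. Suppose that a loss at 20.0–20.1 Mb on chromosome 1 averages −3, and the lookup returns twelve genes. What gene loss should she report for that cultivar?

The probe coordinates belong to Nipponbare, a japonica rice, whereas the annotation belongs to 93-11, an independently assembled indica. A position in one does not name the same sequence in the other. Insertions, deletions and assembly differences accumulate along a chromosome, and by 20 Mb the offset can easily be hundreds of kilobases or more. The call spans only 100 kb, so the two intervals may well share no genes at all. Unique probes and dye swaps make the signal more trustworthy, but do nothing to align the coordinates.

The signal itself is strong. A log2 ratio of −3 means about one-eighth of the reference intensity, consistent with a homozygous deletion or highly diverged sequence.

She should report an apparent loss at 20.0–20.1 Mb on chromosome 1 of Nipponbare version 4.0, and should not report those twelve genes as lost. To identify the affected genes, she must use the matching Nipponbare annotation, or align the probe sequences to 93-11 and read the genes where they actually map.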